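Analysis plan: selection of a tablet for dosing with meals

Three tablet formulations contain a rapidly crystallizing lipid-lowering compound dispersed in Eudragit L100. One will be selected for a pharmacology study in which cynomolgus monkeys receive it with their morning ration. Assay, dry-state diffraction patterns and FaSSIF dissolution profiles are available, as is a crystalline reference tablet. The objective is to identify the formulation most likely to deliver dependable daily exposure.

Selection will rest on release across the reported fed intestinal range, because this enteric carrier may remain undissolved at acidities that standard medium misses. Tablets will be tested for five hours in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, loaded to at least twice each medium's crystalline solubility. Failure to exceed that solubility at 5.0–5.5, with a pH-insensitive reference, will flag possible reduced and markedly delayed exposure, especially if residue diffraction shows crystals. Predictive value for this polymer is uncertain, so fed/fasted dosing will verify the selection.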